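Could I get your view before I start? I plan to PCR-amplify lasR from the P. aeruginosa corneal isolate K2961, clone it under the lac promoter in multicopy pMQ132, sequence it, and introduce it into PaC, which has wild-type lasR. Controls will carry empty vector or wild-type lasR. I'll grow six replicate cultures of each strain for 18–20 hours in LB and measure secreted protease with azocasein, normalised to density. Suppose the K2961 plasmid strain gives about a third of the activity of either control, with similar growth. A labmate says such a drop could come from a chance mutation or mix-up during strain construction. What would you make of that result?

For chance to explain it, you would have to pick a transformant carrying an unrelated mutation that cuts protease while sparing growth. Quorum-sensing mutants can accumulate during prolonged culture, but they are rare among fresh transformants, and both controls undergo the same handling. Sequencing checks the insert, and ordinary care with labelling makes a swap unlikely. Meanwhile, the wild-type plasmid shows that extra lasR alone doesn't cause the drop. There is also a ready mechanism: LasR acts as a dimer, so abundant defective subunits could tie up the normal protein. I would conclude that the K2961 allele inhibits wild-type LasR function, acting as a dominant negative when expressed from this multicopy plasmid.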